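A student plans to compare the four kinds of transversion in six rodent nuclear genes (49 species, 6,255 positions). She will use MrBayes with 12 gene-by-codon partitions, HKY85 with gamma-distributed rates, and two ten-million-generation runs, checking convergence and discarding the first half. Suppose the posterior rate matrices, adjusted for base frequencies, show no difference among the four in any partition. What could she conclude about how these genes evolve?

The first consideration is whether the data could reveal a difference. Twelve partitions average about 520 sites each. With a rough total tree length of one to several substitutions per site, and perhaps a quarter to a third of changes being transversions, a partition might contain a hundred to several hundred transversions. Conserved partitions would hold fewer and detect only large contrasts, but the faster ones should reveal a twofold difference. Saturation might blur the estimates, although nuclear transversions across rodents are unlikely to be saturated enough to erase such differences everywhere.

The model's capacity is far more limiting. HKY85 sets each substitution rate to the frequency of the destination base, multiplied by one factor for transitions and another for transversions. Four transversion types, A–C, A–T, C–G and G–T, therefore share a single exchangeability. Once base frequencies are divided out, they are identical in every posterior sample, whatever the sequences contain. Even a real fivefold difference would appear as none. Gamma rates scale all changes at a site together, partitioning repeats the same constraint twelve times, and ten million well-converged generations cannot estimate a parameter that is absent.

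Whether HKY85 or the general time-reversible model (GTR) gives the better tree is a smaller matter. Well-supported branches would probably be the same under both, and a modest change in topology would barely affect rate estimates pooled over about 95 branches.

She could conclude nothing about the relative transversion rates in these genes, because their equality was imposed by her model. She should rerun with GTR plus gamma (nst=6), with substitution rates and base frequencies unlinked across partitions, and examine posterior intervals for ratios among the four transversion exchangeabilities. Alternatively, nst=mixed would estimate the support for grouping those rates together. Only narrow intervals around a ratio of one, or clear support for a shared rate, would be evidence that they are similar.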